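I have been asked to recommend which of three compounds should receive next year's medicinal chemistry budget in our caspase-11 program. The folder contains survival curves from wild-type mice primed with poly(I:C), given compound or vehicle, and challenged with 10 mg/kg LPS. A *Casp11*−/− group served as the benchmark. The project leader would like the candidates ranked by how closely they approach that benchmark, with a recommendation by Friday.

Curves like these arise when poly(I:C) induces caspase-11 and LPS then activates it. The induction bypasses TLR4, but death at a moderate dose can still need both proteins. Knockout survival therefore shows only that caspase-11 is necessary, and my top candidate could be a TLR4 blocker. Before committing the budget, I need a challenge that is lethal without TLR4.

1. I will prime wild-type, *Tlr4*−/− and *Casp11*−/− mice with 10 mg/kg poly(I:C), then give ultrapure *E. coli* O111:B4 LPS seven hours later, both intraperitoneally. The diluent will be PBS, because the insulin in Opti-MEM promotes hypoglycemic shock that requires TLR4 and complement.

2. Piloting around 25 mg/kg, I will take the lowest dose that reliably brings *Tlr4*−/− mice to humane endpoints, provided *Casp11*−/− mice still fare better. I must not reduce it to improve their survival. If no dose satisfies both conditions, survival cannot settle our choice.

3. I will watch beyond 48 hours. Wild types succumb in about a day, but mice lacking TLR4 can take two.

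4. I will expect only about a quarter of the caspase-11 knockouts to live, and a selective compound to match them at best. Detecting that against zero survival with 80% power takes roughly 25–30 mice per group, so I will size a log-rank comparison from pilot survival times and also record temperature.

5. I will test each candidate against vehicle, and an inactive analog where available, in both wild-type and *Tlr4*−/− mice. Those that protect without TLR4 will go on to binding or enzyme assays, since a gasdermin D blocker could also pass.

The starting dose rests on thin evidence and may shift with our colony and LPS lot, which the pilot will check. Even then, the model depends only partly on caspase-11. On Friday I will recommend holding the budget until this comparison is done.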